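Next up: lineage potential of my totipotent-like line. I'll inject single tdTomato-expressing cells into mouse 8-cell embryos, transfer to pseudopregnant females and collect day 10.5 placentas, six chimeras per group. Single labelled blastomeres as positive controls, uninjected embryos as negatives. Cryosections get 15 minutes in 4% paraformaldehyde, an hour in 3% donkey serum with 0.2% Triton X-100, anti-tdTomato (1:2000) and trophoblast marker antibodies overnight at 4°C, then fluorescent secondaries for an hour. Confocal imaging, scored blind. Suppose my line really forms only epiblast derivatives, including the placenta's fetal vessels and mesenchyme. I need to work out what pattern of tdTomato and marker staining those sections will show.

I'll start from where epiblast descendants sit at day 10.5. The allantois has joined the chorion, and its mesenchyme and vessels are branching into the developing labyrinth. The surrounding trophoblast, the spongiotrophoblast and the giant cells all come from host trophectoderm, so an epiblast-only line will still put red cells in the placenta.

Could background make host trophoblast look labelled? Blood cells, decidua and giant cells can autofluoresce, and placenta can bind antibodies nonspecifically. To mislead me, that signal would have to rival antibody-amplified tdTomato in whole trophoblast cells while being absent from identically stained uninjected placentas. That is unlikely, since both contain the same host tissues. Setting thresholds on those negatives and the blastomere positives should deal with it.

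I also wonder about red endothelium pressed against thin trophoblast. That can give a narrow rim of apparent overlap, particularly in projections. In single confocal planes, though, it shouldn't fill a trophoblast cell body or surround its nucleus, so scoring whole cells keeps it minor.

Finally, tdTomato is soluble and can leach from sections cut unfixed, so I would fix the placentas before freezing if that isn't already planned. Serious loss would show in the blastomere controls and the donor vessels.

I therefore expect tdTomato-positive cells in the chorionic plate mesenchyme and in branching fetal vessels of the labyrinth, possibly with some labelled fetal blood cells, in amounts that vary with chimerism. They will be negative for trophoblast markers such as keratin 8, TFAP2C, TPBPA and proliferin, while the marker-positive trophoblast beside them will lack tdTomato. The two patterns will interlace without true cellular colocalisation, and CD31 would confirm the red endothelium. Blastomere chimeras that contributed to trophectoderm will show real double-positive cells, and uninjected placentas will show marker staining with only background red signal.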